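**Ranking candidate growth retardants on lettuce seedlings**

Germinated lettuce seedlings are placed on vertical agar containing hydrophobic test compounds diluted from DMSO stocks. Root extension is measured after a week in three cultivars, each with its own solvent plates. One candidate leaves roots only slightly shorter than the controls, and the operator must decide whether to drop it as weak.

**Action:** Repeat the assay, marking every root tip at transfer and each day afterwards. Divide mean treated extension for each day by the same cultivar's mean solvent extension for that day. If the ratio dips and then approaches 1, compare cultivars over a common interval before recovery, and report recovery time separately. If it holds steady, keep the endpoint.

**Reason:** Poorly soluble compounds may act only briefly, so a weekly total can hide strong early inhibition. Rapamycin can fade within two days in Arabidopsis, possibly by precipitating. Whether your compound fades on lettuce needs this check.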